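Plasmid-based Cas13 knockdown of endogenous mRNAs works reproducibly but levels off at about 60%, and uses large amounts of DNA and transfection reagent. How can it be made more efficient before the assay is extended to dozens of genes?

The likeliest limit is delivery, since 85% knockdown in 70% of cells reads as 60% overall. Check by sorting the cells positive for a fluorescent marker at 48 hours and comparing their knockdown with the unsorted population. If it is much deeper, start with step 1. If it is still about 60%, start with steps 3 and 4.

1. Make a stable Cas13 line by lentivirus or piggyBac, preferably inducible, and sort for moderate, uniform expression. This removes the large plasmid from every transfection.
2. Deliver only the guides. Lentiviral guides with selection reach nearly every surviving cell and suit dozens of genes. For short assays, try chemically protected synthetic guides at 10 to 50 nM.
3. Screen three or four guides per gene against shared exons, using a design tool for your orthologue, and combine the best two or three in an array.
4. Check that enzyme and guide share a compartment. U6 guides stay mostly nuclear, which suits the usual nuclear RfxCas13d but limits export-tagged PspCas13b. A U1 cassette gives exported guides and can improve knockdown with export-tagged PspCas13b or RfxCas13d lacking localisation tags. Compare it with U6 using identical spacers before cloning the full set, and don't assume a gain carries over to lentivirus.
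5. Compare 48, 72 and 96 hours, particularly if you measure a stable protein.

Pilot this on three genes, monitoring viability and unrelated transcripts, because stronger activity against abundant targets can cause collateral cleavage.

If you must stay transient, use a selectable all-in-one plasmid in 96-well plates at about 100 ng per well. If Cas13 itself isn't essential, siRNA pools are simpler at this scale.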